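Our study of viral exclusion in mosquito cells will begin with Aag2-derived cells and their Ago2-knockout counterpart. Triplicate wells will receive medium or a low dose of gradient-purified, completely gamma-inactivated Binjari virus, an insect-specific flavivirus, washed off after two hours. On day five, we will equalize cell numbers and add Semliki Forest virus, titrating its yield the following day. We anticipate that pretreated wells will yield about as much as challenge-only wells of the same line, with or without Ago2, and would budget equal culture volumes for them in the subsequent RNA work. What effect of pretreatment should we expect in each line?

Exclusion by an insect-specific flavivirus generally depends on the first virus replicating, thereby occupying cellular resources or sustaining an antiviral response. Completely inactivated Binjari virus cannot do that, so any effect would have to come from the incoming material and last five days.

Competition for attachment or entry is one candidate, but a low dose washed off after two hours should be largely degraded or diluted by cell division well before challenge. Carryover of secreted factors or free double-stranded RNA from producer cells is another, and gradient purification makes that small. Brief innate stimulation by particles is conceivable, although nothing would replenish the stimulus. Any modest effect on growth is largely removed by equalizing cell numbers.

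RNA interference deserves separate thought because mosquito cells can make DNA copies of viral RNA that help sustain small RNA responses. Here the template would be scarce, damaged and unable to amplify. Even if some Binjari-derived small RNAs appeared, they would lack the sequence match needed to target Semliki Forest virus, an unrelated alphavirus. Having Ago2 therefore offers no evident route to protection by this pretreatment. The persistent viruses often carried by Aag2 cultures would be shared by treated and untreated wells within each line.

Ago2 does matter for the challenge itself, since it restricts Semliki Forest virus using small RNAs generated during that infection. The knockout may consequently yield more virus than its parent, but that difference should appear with either pretreatment or medium.

The expectation, held with fairly high confidence, is little or no effect of pretreatment in either line. Budgeting equal culture volumes for pretreated and challenge-only wells is appropriate.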